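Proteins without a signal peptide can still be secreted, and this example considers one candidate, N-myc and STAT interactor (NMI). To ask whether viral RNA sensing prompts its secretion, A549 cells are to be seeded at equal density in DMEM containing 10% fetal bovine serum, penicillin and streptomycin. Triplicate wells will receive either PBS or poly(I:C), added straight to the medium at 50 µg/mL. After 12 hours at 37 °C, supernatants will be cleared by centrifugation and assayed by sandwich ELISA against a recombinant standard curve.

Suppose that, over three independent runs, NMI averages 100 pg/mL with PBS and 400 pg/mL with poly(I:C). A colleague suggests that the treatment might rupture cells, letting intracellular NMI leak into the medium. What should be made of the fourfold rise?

Let's ask what each step could do to these cells. PBS, serum and antibiotics are benign and shared, while clearing the supernatant removes floating cells from both arms alike. That leaves poly(I:C), which can certainly kill when delivered into the cytoplasm. Here, though, we have no transfection lipid. Naked poly(I:C) enters A549 cells inefficiently through endosomes, and they generally tolerate this dose for 12 hours.

How much rupture would we need? If baseline NMI came from roughly 2–3% of cells leaking, we would need about 8–12% to quadruple it. That much extra membrane failure is unlikely so early, particularly as apoptotic cells initially remain sealed.

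We should also remember that NMI is interferon-inducible, so fuller cells could release more at an unchanged leakage rate. However, untransfected poly(I:C) induces interferon weakly in A549 cells, making a fourfold increase in cellular protein by 12 hours unlikely, although induction could contribute.

We can therefore read the extra 300 pg/mL as poly(I:C)-stimulated NMI release, most likely secretion, with rupture an improbable explanation. Measuring LDH in the same supernatants and NMI in the lysates would document this, and we expect little change in LDH. The result does not identify the receptor or export route.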